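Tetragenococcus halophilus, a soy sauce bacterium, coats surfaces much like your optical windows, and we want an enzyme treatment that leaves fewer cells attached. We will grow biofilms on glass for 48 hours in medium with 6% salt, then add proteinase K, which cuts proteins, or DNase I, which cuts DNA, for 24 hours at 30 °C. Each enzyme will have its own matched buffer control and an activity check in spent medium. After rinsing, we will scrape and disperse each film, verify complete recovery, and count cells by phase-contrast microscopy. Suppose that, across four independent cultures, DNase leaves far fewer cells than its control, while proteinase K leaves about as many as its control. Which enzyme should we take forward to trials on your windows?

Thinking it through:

Fewer attached cells is the goal, so does the measurement actually track that? With a stain such as crystal violet, I would worry that digesting DNA removed stainable matrix while leaving the cells behind. Here the cells themselves are counted, and phase contrast needs no DNA dye. Could clumping or incomplete scraping create the difference? The films are dispersed and recovery is verified. If anything, DNase would break up clumps and make its own cells easier to count, working against the result described.

Might the salt have denied proteinase K a fair test? Six percent sodium chloride is about one molar, enough to slow many enzymes, DNase I included. But each has an activity check in spent medium, which would expose a failure. An active proteinase that leaves the count unchanged doesn't prove proteins play no part in attachment, since some may be shielded. It does show that this treatment fails to remove cells, which is what I need for choosing.

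Could something other than the enzyme explain the drop? DNase I needs magnesium and calcium, which can affect adhesion, and another day at 30 °C allows both growth and spontaneous detachment. Its matched buffer control shares those ions, that time and the rinse, so they cannot account for the gap. A large difference across four independent cultures is also hard to put down to one fragile film.

Does the result make sense, and is it relevant to our windows? Extracellular DNA holds many biofilms together, so cutting it can release cells. The test surface is glass and is described as much like ours. Whether the benefit carries over fully is the question the window trials exist to answer.

Take DNase I forward. On the results you describe, I am confident it is the better supported choice, because it left far fewer cells attached than its own control in a direct count, while proteinase K gave no useful reduction.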